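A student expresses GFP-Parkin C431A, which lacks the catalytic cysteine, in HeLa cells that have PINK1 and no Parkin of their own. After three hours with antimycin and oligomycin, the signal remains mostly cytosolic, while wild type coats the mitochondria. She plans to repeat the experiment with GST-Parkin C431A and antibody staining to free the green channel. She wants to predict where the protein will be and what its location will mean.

Mitochondrial signal reflects the number of occupied docking sites multiplied by the number of Parkin molecules held at each. Write this roughly as S = N × f × m, where N counts phospho-ubiquitin sites, f is the fraction occupied, and m is molecules per occupied site.

Active Parkin raises N by attaching ubiquitin that PINK1 phosphorylates. C431A cannot, so with m near one, little signal rises above the cytosol. A self-associating tag raises m instead, and may raise f through avidity. She should therefore expect dimeric GST, like oligomeric Ash, to give visible translocation without catalysis. This explanation is likely rather than proven, and the observations come from overexpression in one cell line.

The tests follow from the terms. To vary N and m separately, she should image wild type and C431A with both GST and monomeric GFP. To drive f toward zero, she should add A320R to GST-C431A, which should abolish enrichment. She should include vehicle and count over 100 cells in each of three experiments. Only the monomeric pair tests whether recruitment needs catalysis.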